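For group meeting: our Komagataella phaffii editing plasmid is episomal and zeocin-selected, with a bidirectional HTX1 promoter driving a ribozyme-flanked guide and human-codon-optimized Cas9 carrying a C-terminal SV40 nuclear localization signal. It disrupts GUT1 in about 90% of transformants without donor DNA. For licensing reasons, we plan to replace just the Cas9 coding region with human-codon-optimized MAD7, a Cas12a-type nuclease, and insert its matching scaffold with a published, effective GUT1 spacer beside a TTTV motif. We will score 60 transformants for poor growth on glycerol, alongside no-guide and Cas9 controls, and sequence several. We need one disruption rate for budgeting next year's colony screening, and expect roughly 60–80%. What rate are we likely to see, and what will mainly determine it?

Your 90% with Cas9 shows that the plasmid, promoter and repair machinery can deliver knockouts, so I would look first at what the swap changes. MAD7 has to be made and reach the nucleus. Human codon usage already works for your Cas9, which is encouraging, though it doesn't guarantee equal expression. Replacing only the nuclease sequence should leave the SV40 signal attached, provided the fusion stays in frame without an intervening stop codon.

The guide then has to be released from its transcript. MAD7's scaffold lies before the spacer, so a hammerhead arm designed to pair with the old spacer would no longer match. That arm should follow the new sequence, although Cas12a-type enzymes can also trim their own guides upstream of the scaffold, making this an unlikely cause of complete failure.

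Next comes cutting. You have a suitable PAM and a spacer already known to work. Those help only if enough active enzyme reaches the chromosome, and so far I have established that SV40 will be attached, without asking whether it suits this protein. MAD7 has a different fold and different surroundings at its C terminus. The same peptide could be less accessible there, or deliver an unsuitable amount of nuclease. Success with Cas9 cannot settle that.

Nor can general principles say which signal is best. The answer here is empirical: in this yeast, SV40 tends to leave human-codon MAD7 nearly ineffective, whereas the signal from the native Set7 protein often gives majority editing. That ranking rests on limited testing and has no proven explanation. The exact codon optimization also matters, so a newly ordered gene may fall well short of the best results.

For the plasmid as described, I therefore expect a rate below about 15%, possibly zero, with the choice of localization signal as the main limit. I would replace SV40 with the Set7 signal and run the original alongside it in your 60-colony GUT1 test, keeping the guide and coding sequence identical. That isolates the signal's contribution. Leave 60–80% out of the budget until a construct has actually delivered it.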